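Read a bacterial genome hastily, and you may count a dead enzyme as working. Some genes contain a run of one DNA letter whose length varies. Three extra letters keep the gene readable, so it gets scored as active. Yet the single amino acid they add can abolish detectable activity, for unknown reasons.

The general trouble is that passing an easy requirement says little about a harder one, so tallies based on the first run high.

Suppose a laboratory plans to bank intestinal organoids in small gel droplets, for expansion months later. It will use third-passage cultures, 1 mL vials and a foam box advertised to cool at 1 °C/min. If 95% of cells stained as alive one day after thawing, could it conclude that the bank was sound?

An intact cell membrane, like a readable gene, is only an entry requirement. The organoids must also grow, so the stain could overrate the bank.

There is a specific reason for suspicion. Equally rated freezing boxes can differ about threefold in cooling time. Stem cells in hydrogels can look excellent the next day, yet later secrete less, stop multiplying and die in greater numbers, probably from cooling too quickly. Whether organoids follow suit needs checking.

The laboratory should record the temperature inside a dummy vial in the loaded box, looking for about 30 minutes between −10 and −40 °C. It should then follow thawed and unfrozen organoids for at least four days, comparing growth and cell death.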